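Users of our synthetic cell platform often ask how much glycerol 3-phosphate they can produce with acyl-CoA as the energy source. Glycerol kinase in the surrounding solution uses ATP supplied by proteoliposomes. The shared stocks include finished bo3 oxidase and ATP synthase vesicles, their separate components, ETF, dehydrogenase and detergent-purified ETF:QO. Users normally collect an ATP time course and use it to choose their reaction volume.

The stock vesicles lack ETF:QO, and how it gets in determines the kinase's ATP supply.

1. Build fresh vesicles, adding synthase, oxidase and ETF:QO before removing cholate. Added afterwards, ETF:QO transfers electrons but can impair phosphorylation from roughly 0.5 µM, although NDH-2 is tolerated at 1 µM.
2. Compare NADH-driven ATP with and without incorporated ETF:QO, because preparations vary and respiration cannot prove coupling.
3. Size the reaction from gramicidin-sensitive ATP made with acyl-CoA, allowing one ATP per product molecule, because theoretical yields can overstate supply about a hundredfold.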